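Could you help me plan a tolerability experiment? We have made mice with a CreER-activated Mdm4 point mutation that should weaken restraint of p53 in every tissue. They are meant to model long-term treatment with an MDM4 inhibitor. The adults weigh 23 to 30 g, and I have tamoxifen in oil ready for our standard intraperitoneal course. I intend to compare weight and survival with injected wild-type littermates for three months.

A quick survival curve could label the target unsafe when the mice merely cannot tolerate the induction. With E3-dead MDM2, intraperitoneal tamoxifen in oil can cause severe intestinal injury, probably by stressing the gut as p53 builds up. Injected littermates miss this because harm requires both allele and procedure. The same doses can be tolerated subcutaneously with similar recombination. The evidence is thin and confined to that allele, so test the route in yours.

1. Put subcutaneous dosing on your animal protocol. At your animals' weights, give 3 mg on day 1, then 2 mg on days 2–4.
2. Divide dose by concentration to get volume. At 20 mg/mL, draw 150 µL first and 100 µL thereafter. Move between sites on the back and look for leaks.
3. Start with a few mutants and Cre-positive wild-type littermates. Weigh them daily and collect tissues 5 and 10 days after the first injection.
4. Establish that healthy mice really switched, using allele-specific PCR, p53 staining and ideally a Cre reporter. Conditional Mdm2 deletion mice, if available, should lose weight by about day 4 even with this route.
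5. Follow p21. In the MDM2 mutant, it rises in gut and spleen near day 5 and recedes by day 10 while p53 remains high, with liver and pancreas responding later. Your timing may differ.
6. Assay plasma lipase, ALT and AST, because steady weight can hide pancreatic or liver damage.
7. Enroll both sexes with some spare animals. Treated males of any genotype can develop hernias around day 60, which you should log separately.
8. Recheck recombination at three months, since unswitched cells may have taken over.

Should mutants become ill around induction, compare the two routes at equal dose and recombination before blaming the target.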